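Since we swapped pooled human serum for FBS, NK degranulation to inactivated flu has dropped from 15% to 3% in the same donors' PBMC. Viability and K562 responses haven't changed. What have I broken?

You've most likely removed the anti-flu antibodies. Pooled human serum contains IgG that binds the virus and triggers NK degranulation through CD16, and FBS doesn't supply it. K562 recognition needs no antibody, which fits with your cells being fine.

To confirm it, run two or three donors with and without antigen in:

- Your old human serum, which should give about 15% again.
- FBS alone, which should stay near 3%.
- FBS plus human IgG (try IVIG at 0.1 to 1 mg/mL) or 1 to 5% heat-inactivated immune plasma, which should restore much of the response.

If purified IgG rescues it, you have your answer. If only human serum works, the FBS may be supporting the cytokine contribution less well, so try another lot. If the old serum fails too, check whether the antigen batch or its storage changed at the same time.

The simplest fix is to return to human serum at your previous concentration and reserve one lot for the whole study, since flu titres vary between pools. If you must use FBS, add a fixed amount of one IgG lot. Use autologous plasma instead if you want each donor's own antibodies to count.

Don't combine results from the two media, because the FBS runs mostly measure the antibody-independent response. That is usually easier to see with IFN-γ after overnight culture, since flu-induced CD25, like CD107a, depends partly on IgG. Results vary between labs, so check which markers persist in your setup by comparing intact and protein G-depleted portions of one human serum lot.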